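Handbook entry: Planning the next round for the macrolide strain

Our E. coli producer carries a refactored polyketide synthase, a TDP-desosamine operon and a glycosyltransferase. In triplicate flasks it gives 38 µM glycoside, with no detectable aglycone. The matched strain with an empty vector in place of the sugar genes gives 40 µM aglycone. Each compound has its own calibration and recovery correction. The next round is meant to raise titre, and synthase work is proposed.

1. Compare molar outputs, because sugar genes can collapse polyketide production while leaving no free aglycone. When that happens, deleting competing sugar pathways comes first. Here, glycoside plus aglycone, divided by the control's aglycone, is 38/40, or 0.95, so there is almost no lost output to recover.

2. Proceed with the synthase, since nearly everything it can make already becomes glycoside. Tune an editing thioesterase and restore native docking domains.

3. Test each change against its parent in biological triplicate, and select on absolute glycoside titre, because that is what we harvest.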